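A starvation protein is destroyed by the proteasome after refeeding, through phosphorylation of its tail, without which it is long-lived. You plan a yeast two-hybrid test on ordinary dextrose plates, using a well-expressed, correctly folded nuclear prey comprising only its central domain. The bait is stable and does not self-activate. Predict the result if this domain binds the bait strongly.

The assay asks more of a prey than binding, since it must also endure in well-fed cells. Genuine activity goes unreported whenever such an additional condition fails. With the full-length protein, nutrients would probably cause enough degradation to conceal binding, which would justify putting MG-132 in the agar.

However, that loss depends on the tail, and this prey contains only the central domain. The kinase has no tail to mark, so feeding will not remove the fusion.

Expect the pair to outgrow the negative control under selection, with similar growth where only the plasmids are selected. Use the ordinary plates as planned, and read them after three days at 30°C.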